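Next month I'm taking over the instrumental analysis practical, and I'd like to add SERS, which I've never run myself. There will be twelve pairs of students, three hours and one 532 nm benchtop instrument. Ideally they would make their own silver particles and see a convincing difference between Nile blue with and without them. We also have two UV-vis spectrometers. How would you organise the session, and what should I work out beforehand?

Have everyone make hydroxylamine-reduced silver, which forms within minutes at room temperature, then rotate through the instruments. Allow 20 minutes for briefing, 30 for synthesis, 108 for nine-minute Raman slots, and the rest for discussion. Waiting pairs can record UV-vis spectra of diluted colloid, looking for a peak around 410 to 420 nm that falls and broadens with salt.

Each pair rapidly adds 1 mL of 10 mM silver nitrate to 9 mL of stirred, fresh solution containing 1.67 mM hydroxylamine hydrochloride and 3.33 mM sodium hydroxide. Use clean vessels and ultrapure water, wear gloves and goggles, and collect the silver waste.

For SERS, try 1 µM Nile blue and 20 mM sodium chloride as final concentrations, adding the salt two minutes before each slot. Compare this with equally concentrated dye in water and a salted colloid blank, all at identical settings, starting with a few milliwatts for five seconds. Expect a strong band near 590 cm⁻¹ with silver and little beyond fluorescence without it.

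Beforehand, rehearse with the actual reagents, trying 0.1 to 1 µM dye and 10 to 50 mM salt, and check how long the signal lasts. If it is weak, try less dye in fresh colloid before rejecting the batch. Cationic dyes can aggregate silver themselves, and an excess may lower the signal, though this may matter less with salt present. Dilute the dye on the day, since it sticks to containers. Keep a tested batch or commercial colloid ready so that a failed synthesis costs nobody their slot.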